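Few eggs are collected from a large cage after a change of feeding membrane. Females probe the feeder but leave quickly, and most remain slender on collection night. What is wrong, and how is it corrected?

The females are not getting enough blood to make eggs, most likely because the new membrane is too thick or tough to pierce. Probing shows that the feeder still attracts them, while leaving quickly and staying slender points to a failed meal.

Return to the previous membrane if possible. Otherwise, use Parafilm stretched in both directions to about twice its length and width, or thin collagen membrane. Blood must lie directly against it, without trapped air. Rinse collagen or gut membranes well and handle them with clean gloves, since salt, preservative or detergent can also deter feeding.

The other possibility is that the new assembly changes the surface temperature. Measure at the membrane itself and adjust to 35 to 37 °C.

To separate these causes, offer the same fresh blood through the old membrane, the new one, and a thinner or rinsed version, using cups of twenty females. Count engorged females after 20 minutes, expecting roughly three quarters with a good membrane. If all groups feed poorly, check the heating and replace the blood.

Then remove sugar for 6 to 12 hours, leaving water, and refeed the cage for 30 to 45 minutes in darkness. Confirm swollen red abdomens, restore sugar, and offer the egg dish two to three days later. A second meal helps if the first was partial.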